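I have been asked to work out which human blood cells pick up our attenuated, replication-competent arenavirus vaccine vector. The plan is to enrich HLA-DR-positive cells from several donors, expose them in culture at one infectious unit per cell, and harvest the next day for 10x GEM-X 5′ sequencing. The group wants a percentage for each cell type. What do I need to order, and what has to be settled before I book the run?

My first instinct is to order virus-specific primers, since the vector's RNA lacks a poly(A) tail and the kit primes with oligo-dT. That would probably be wasted time. The unmodified kit detects this RNA anyway, and I can expect it in about a third of monocytes, with wide donor variation. Custom primers might find more, but I can map cell types without them.

The essential change is to the reference. Unless I add the four viral genes and the transgene, those reads will go uncounted. I also need a mock culture from every donor, aligned the same way, and at least 30,000 reads per cell.

I will score any cell with a vector gene detected as positive, then divide positives by total cells for each donor and cell type. Mocks should be negative, but they cannot reveal free-floating viral RNA, so I will inspect empty droplets and lymphocytes from exposed cultures and try a higher threshold if background is appreciable.

Positives could hold engulfed particles or abortive infections. I will order the ordinary kit and report the percentage containing vector RNA.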